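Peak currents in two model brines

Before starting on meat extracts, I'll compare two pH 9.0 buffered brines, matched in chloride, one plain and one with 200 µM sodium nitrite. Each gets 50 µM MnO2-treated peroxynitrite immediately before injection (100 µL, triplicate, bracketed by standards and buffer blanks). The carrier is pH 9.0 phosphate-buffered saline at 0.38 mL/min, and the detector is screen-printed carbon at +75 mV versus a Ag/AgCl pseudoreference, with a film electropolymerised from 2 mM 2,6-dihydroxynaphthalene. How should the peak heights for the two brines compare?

The only intended difference is nitrite, at four times the peroxynitrite concentration, so I first wonder whether it gives a current of its own. Nitrite can be oxidised on carbon, but that usually takes roughly +0.7 to +0.9 V against Ag/AgCl. At +75 mV I'm more than half a volt short, and I wouldn't expect a dihydroxynaphthalene film to bridge that gap. A fourfold excess can't compensate for such a negligible rate.

Could the pseudoreference move enough to matter? Its potential depends on chloride, by about 59 mV per tenfold change, so a brine plug entering the saline carrier could shift it by tens of millivolts and cause a transient. That might alter the response relative to standards in plain buffer, but it falls far short of nitrite oxidation. Since the brines are matched in chloride and pH, both get the same shift, and 200 µM of extra salt barely changes their conductivity.

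Then I consider how much peroxynitrite reaches the electrode. With a pKa near 6.8, it is over 99% anion at pH 9.0, though it still decays over roughly minutes. The 100 µL plug takes about 16 s to pass at this flow, before allowing for dispersion, so some loss is plausible, but spiking immediately before each injection makes it similar for both. Nitrite would have to change that loss substantially within tens of seconds. It can intercept radicals from decomposition, but it reacts too slowly with peroxynitrite itself for 200 µM to have much effect.

I therefore expect essentially equal peak heights, with a ratio close to 1 within injection repeatability. Both peaks should reflect the same nominal 50 µM peroxynitrite, with no appreciable contribution from nitrite.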